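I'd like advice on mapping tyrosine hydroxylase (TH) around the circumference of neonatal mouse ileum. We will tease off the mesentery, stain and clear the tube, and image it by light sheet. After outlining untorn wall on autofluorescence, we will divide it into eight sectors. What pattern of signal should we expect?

Teasing pulls on the outside of a layered structure, which tends to part at its weakest joint. A skin patch can leave its separately cured silicone adhesive behind when pulled, probably because the silicone never anchored to the drug layer.

In your tube, outer muscle can come away with the myenteric plexus while the surface still looks whole. Those sectors will have falsely low totals. Incoming axon bundles may also brighten the mesenteric side, so you could get a convincing but spurious gradient.

Before assigning sectors, reconstruct both channels as 3D surfaces and search for patches of exposed submucosa. Map only rings in which the myenteric and submucosal plexuses run all the way round. With TH showing, remove the entering bundles by their path, since a brightness cutoff could erase plexus too.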